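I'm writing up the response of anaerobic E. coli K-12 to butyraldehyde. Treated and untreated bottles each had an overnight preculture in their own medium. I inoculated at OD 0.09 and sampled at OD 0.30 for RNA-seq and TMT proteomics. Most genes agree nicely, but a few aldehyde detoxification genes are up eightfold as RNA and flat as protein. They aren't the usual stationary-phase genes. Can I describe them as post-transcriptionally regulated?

Not yet, because your untreated cells may have brought those enzymes with them. Fermenting overnights can build up acetaldehyde and switch on aldehyde detoxification, while your treated overnight may have removed its butyraldehyde and switched the response down. Separate precultures can thereby leave the control ahead. Its mRNA resets in minutes, but its protein lingers for generations, and none of this requires the general stress response. Here is what I would do.

First, note that f, the fraction of harvested biomass that was inherited, is 0.09/0.30 = 0.3.

Second, and most important, run proteomics on both overnights, regrowing them identically if necessary. Express each enzyme relative to untreated cells in steady growth, giving T for treated and C for control. Stationary-phase RNA from each medium would be less convincing, and RpoS and TnaA offer only supporting evidence.

Third, compare each observed protein ratio with [0.3T + 0.7r] / [0.3C + 0.7], where r is the RNA ratio. This assumes stable protein and constant r. If T were 2 and C were 16, your eightfold induction would appear as only 1.1-fold.

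Fourth, inspect abundances. Masking should leave the control with lots of enzyme but few transcripts. TMT compresses differences, so convert RNA and protein log ratios to separate z-scores before calling outliers.

Fifth, repeat from exponential precultures, maintaining the aldehyde exposure, and allow more growth. You need log2[(C − 1)/0.1] doublings to get the inherited excess below 10%, a little over seven for C = 16. The case for carryover is indirect, and protein ratios rising toward RNA ratios would be your test of it.

For the draft, write: "Transcripts were induced without a detectable protein difference after 1.7 doublings, possibly owing to inoculum carryover." Your interpretation becomes preferable if the enzymes prove short-lived, the overnights cannot account for the gap, or it outlasts extensive dilution.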